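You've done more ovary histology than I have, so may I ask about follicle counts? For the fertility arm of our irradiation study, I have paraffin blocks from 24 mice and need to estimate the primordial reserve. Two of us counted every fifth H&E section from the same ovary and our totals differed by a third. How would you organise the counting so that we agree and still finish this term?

I'd agree the rules first, then have one blinded person count everything while the other recounts a random fifth. A gap that large usually comes from different definitions or missed follicles, so spend an afternoon reviewing your disagreements together.

Define a primordial follicle as an oocyte surrounded by flattened granulosa cells, and count it only when the nucleus is clearly visible. Decide where transitional follicles go, exclude empty remnants, and make a picture guide. Then independently count ten fresh sections, aiming to agree within about 10%. If you can't, DDX4 or p63 immunostaining makes small oocytes much easier to spot.

Cut one ovary per mouse serially at 5 µm, and scan every fifth section systematically at 40x from a random start, saving the spares. At roughly three hours per ovary, that is about 72 hours of counting. Every tenth section halves this, but is noisy in depleted ovaries, so test it on a control and an irradiated ovary first. Mix the groups across counting days, and mark follicles in QuPath if you can scan the slides.

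Report totals per ovary, because irradiation shrinks ovaries and distorts densities. Multiplying by the sampling interval overcounts nuclei that span sections, but serves for comparing groups if nuclear sizes are similar. For absolute numbers, use a physical fractionator on adjacent section pairs.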